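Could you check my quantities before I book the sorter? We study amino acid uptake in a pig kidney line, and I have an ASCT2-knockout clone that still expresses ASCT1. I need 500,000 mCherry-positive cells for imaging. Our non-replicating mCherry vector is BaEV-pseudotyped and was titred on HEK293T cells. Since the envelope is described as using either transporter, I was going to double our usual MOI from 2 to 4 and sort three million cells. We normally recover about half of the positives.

A vector's titre mostly reflects the best receptor on the cells used to measure it. Yours therefore describes entry through human ASCT2 and says little about pig ASCT1.

The gap could be enormous. Human ASCT1, although a listed receptor that supports strong cell fusion, gives BaEV vectors an effective titre roughly a thousandfold lower or worse. Doubling the dose would barely touch such a loss. Mouse ASCT1 works well, however, so the penalty cannot be assumed across species. The evidence is narrow, and I would not guess which way pig falls.

1. Decide whether you need this envelope. For mCherry delivery alone, I would use VSV-G, which is independent of the transporter you removed.
2. If you keep BaEV, try MOIs of 0.3, 1, 3 and 10 on your actual clone. Include the parental pig line and, for background, cells lacking both transporters. Do not substitute a fusion assay, or a test of pig ASCT1 in supposedly resistant cells whose own transporters could contribute.
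3. Handle every sample alike, including any spin, because spinoculation raises background too. Record enough events to see about 100 positives.
4. Subtract background to get the positive fraction f, then compute r = −ln(1 − f)/MOI. This is your efficiency relative to the nominal titre. Use f = 1 − exp(−r × MOI) to choose a dose, staying between 0.3 and 10.
5. Divide 500,000 by (f × 0.5) to find how many cells must go through the sorter. If f is 0.5, two million will do. If f is 0.001, you need a billion.
6. If the answer exceeds your booking or your stock, change envelope, or collect a small population and grow it up. Recheck both transporters after expansion, since the few cells that admitted vector may differ from the rest.

Book the sorter once you have the pilot result.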